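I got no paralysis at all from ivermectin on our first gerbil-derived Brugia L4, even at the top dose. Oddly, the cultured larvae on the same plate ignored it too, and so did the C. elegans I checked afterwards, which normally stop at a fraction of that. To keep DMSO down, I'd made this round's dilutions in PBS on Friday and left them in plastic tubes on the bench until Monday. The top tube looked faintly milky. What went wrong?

Your ivermectin almost certainly came out of solution. It is barely soluble in PBS and sticks to plastic, which explains both the milky tube and the unaffected C. elegans.

Discard those dilutions. Make the series in pure DMSO, ideally in glass, and add it directly to warm medium on the day, mixing immediately. Keep final DMSO at 0.5% throughout, including controls, and distrust concentrations much above 10 µM.

Before spending more gerbil larvae, test the new series on C. elegans, where 1 µM should cause obvious paralysis within a few hours. If that fails, make new stock from fresh powder.

Even properly dissolved ivermectin affects Brugia motility only weakly, so read out to 72 hours and include 10 µM auranofin as a positive control. This plate says nothing about your larvae's sensitivity.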